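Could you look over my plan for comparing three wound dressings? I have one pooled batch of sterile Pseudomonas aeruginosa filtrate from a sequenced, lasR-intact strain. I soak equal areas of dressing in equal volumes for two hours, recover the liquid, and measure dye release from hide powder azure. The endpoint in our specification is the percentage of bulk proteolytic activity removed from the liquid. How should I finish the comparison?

Go ahead with hide powder azure. It causes trouble when people use it to sort isolates by LasR-dependent protease loss, because some mutants keep a normal hide signal while their casein and elastin activities collapse. That job needs both of those substrates. Your endpoint is bulk activity removed from a single shared filtrate, which is a reasonable use of a general substrate.

1. Run a dilution series of the pool, and choose an incubation time at which dye release still tracks the amount of filtrate.
2. Soak several independent pieces of each dressing. Hold filtrate without dressing for the same two hours.
3. Soak each material in sterile medium as well, to provide a blank for anything that leaches out.
4. Shake equal sample volumes with equal masses of powder, centrifuge, and read the supernatants at 595 nm.
5. Subtract the blanks, convert to activity with your dilution curve, and calculate percent removal as 100 × (1 − treated activity / untreated activity).

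Report each dressing's mean and confidence interval, and name the substrate.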